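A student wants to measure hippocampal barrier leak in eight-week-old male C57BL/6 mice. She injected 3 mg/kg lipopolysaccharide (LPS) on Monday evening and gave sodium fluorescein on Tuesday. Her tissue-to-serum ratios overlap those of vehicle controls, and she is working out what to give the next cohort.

A usable reading requires both leak and survival. One injection must therefore exceed the leak threshold while staying below the lethal threshold. Both can lie near 5 mg/kg, leaving no useful interval, so she should change the schedule.

Leak accompanies persistent inflammation, which suggests repetition, although the mechanism is untested. She should give 2 mg/kg intraperitoneally one hour after lights-off on Monday and Tuesday, then assay 24 hours later, expecting consistent leak and rare deaths. Since laboratories disagree, she should first verify survival and separation from controls in a few mice.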